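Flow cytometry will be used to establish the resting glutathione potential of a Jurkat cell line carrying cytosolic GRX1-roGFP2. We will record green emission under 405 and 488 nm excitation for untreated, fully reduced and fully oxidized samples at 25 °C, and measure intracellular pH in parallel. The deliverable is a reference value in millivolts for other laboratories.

Conversion will use our construct's own midpoint. Purified GRX1-roGFP2 titrates roughly 10 mV below free roGFP2, so on any instrument, borrowing −280 mV risks a result that much too oxidizing. Whether the gap reflects titration bias or persists in cells remains open.

We will titrate both proteins together in degassed DTT redox buffers at pH 7.0 for 2–3 hours and fit their midpoints. With OxD as the oxidized fraction, cellular E = midpoint + 12.85 ln[OxD/(1 − OxD)] − 59.16(pH − 7) mV. We will publish the fusion's midpoint and the pH alongside the result.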